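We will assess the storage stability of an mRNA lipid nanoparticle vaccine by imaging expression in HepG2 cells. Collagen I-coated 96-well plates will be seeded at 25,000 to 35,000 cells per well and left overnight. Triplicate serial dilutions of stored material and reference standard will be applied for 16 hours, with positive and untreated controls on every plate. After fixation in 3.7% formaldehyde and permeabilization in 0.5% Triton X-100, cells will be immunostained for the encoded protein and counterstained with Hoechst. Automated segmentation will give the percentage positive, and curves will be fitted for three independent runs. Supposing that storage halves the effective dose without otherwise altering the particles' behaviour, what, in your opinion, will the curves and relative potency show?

If storage only halves the effective dose, a cell given stored material at any concentration experiences what it would with half that concentration of reference. I need to ask whether anything in the measurement would disturb that relationship.

My first concern is the seeding range, because HepG2 cells clump, and crowding can restrict particle access or merge nuclei during segmentation. In a well of about 0.32 cm², the range corresponds to roughly 80,000 to 110,000 cells per cm². After one night on collagen, which encourages spreading, I would expect mostly a single layer at either end. A difference of about 17% around the midpoint might move the absolute EC50 or plateau somewhat between runs. However, stored material and reference tested on the same plate, seeded from one suspension, share that effect, so it largely cancels in their ratio. To hide a twofold loss, density would have to differ systematically between their wells by enough to double sensitivity, which seems very unlikely.

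I also consider whether percentage positive could conceal the loss, since a cell counts once however brightly it stains. At saturating doses, both materials will indeed look alike. Through the rising part of the curve, though, the stored material still needs twice the dose to bring the same fraction of cells over the threshold. Saturation would only defeat the comparison if the dilution series missed that region.

I therefore expect parallel sigmoidal curves on a log-dose axis, with the same baseline, slope and upper plateau, provided the doses extend high enough. The stored curve will lie twofold to the right, about 0.30 log units, so its EC50 will be doubled. Relative potency, calculated as reference EC50 divided by stored EC50, will be about 0.5, or 50%, with ordinary scatter among the three runs.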